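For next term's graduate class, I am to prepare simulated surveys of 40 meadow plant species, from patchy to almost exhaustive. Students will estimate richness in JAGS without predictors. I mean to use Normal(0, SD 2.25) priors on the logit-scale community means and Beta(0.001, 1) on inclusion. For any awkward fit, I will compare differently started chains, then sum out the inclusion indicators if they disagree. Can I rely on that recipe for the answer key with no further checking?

Yes, I can rely on the priors to limit inflation. When the model's assumptions hold, they make intervals reaching triple the true richness rare. Comparing starts is also the right way to decide what to report, provided I check the community parameters too. Summing out the indicators, however, is only a candidate repair, so I cannot take its output on trust.

These very priors give huge richness R-hats when the unseen species all start excluded. The worst come from almost exhaustive surveys, where values from 1.5 to infinity are frequent, though not universal. Students will want to run longer, yet the problem can remain in the last 50,000 of 200,000 samples per chain.

For each dataset, I will work as follows.

1. I will note how many of the 40 species were missed. Beyond about six to eight, I should expect broad and often excessive estimates, however good R-hat looks.

2. I will fit three chains with the unseen species excluded initially. JAGS takes precision, so SD 2.25 becomes about 0.1975.

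3. If richness R-hat holds above 1.1, I will read each trace and diagnose the community occupancy and detection parameters separately. They generally converge even when richness does not.

4. I will run another chain with the unseen species included initially, use the same burn-in, and list richness frequencies for all four.

5. I will accept the distribution, quoting R-hat, when the community parameters converge and every chain stays by the observed count apart from short blips. Prolonged disagreement or dependence on starts means I reject the interval.

6. For rejected fits, I will try the summed-out version and test it from contrasting starts as well.

7. I will compare each answer with 40. Even a thorough survey can overestimate substantially if the fitted normal distribution of detectability implies too many elusive species.

Accepted fits will go into the key with their intervals. For any that remain stuck, the model answer will be to report the sticking.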